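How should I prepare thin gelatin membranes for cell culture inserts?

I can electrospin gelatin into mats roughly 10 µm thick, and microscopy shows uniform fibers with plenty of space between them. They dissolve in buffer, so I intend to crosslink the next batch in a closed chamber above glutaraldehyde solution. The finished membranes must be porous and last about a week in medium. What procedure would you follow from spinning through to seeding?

Spin the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers and crosslink the two together. The air above aqueous glutaraldehyde is humid enough to swell and fuse bare gelatin. A frame only helps handling, and weaker solutions leave membranes that last a day at best.

PVP collapses into a film in the chamber. You might expect it to flood the pores, but it appears to take up moisture while the gelatin keeps its shape and diameter. It also stays soluble, so you can wash it off after mounting.

1. Spin about 175 µm of PVP. Start with 10% w/v PVP (1.3 MDa) in ethanol at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Spin your gelatin directly onto it, calibrating thickness against dispensed volume. Keep the stack in a desiccator.
3. Working in a fume hood, enclose the stack over 25% glutaraldehyde for 90 minutes at room temperature. An hour is unlikely to give you a week of stability.
4. Clamp it into the insert dry, with gelatin on the seeding side. The backing is brittle, so avoid bending it.
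5. Immerse it to dissolve the PVP, quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium. Ethanol also removes PVP, so never disinfect with it before clamping.

Image both faces of a crosslinked, unwashed spare by electron microscopy. You should see distinct fibers above and a film below, which is normal. Compare about 100 gelatin fiber diameters before and after treatment. Measure any mechanical properties wet, with the PVP gone.

The evidence is limited, the mechanism is inferred, and the size of the benefit is unknown. Include bare gelatin in your first run, holding chamber volume and mat area constant.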